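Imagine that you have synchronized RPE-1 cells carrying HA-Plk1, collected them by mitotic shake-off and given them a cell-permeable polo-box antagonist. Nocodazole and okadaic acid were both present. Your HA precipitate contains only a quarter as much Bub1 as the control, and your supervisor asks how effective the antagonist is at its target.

Answering “75%” could badly overstate direct blockade. Lost priming can halve Bub1 recovery despite both additives, making a 50% block look like 75%. The likely cause is weakened feedback from Plk1 to Cdk1. Switch to PBIP1, a partner Plk1 primes, and calculate one minus the treated-to-control ratio of bait-normalized phospho-PBIP1. Make sure its input phosphorylation holds steady. Alongside, precipitate an antagonist-resistant Plk1 that retains phosphopeptide binding; it should keep PBIP1. Not every laboratory sees the same behavior, so check whether Bub1 still leaves this mutant, which would reveal indirect loss.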